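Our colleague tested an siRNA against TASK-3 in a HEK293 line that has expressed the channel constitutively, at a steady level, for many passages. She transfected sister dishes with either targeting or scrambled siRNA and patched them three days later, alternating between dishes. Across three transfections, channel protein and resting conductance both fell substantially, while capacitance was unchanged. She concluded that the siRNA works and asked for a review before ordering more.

Data like these arise when an siRNA depletes a channel that was already supplying a steady resting current. Recording early misleads when the cells are still developing electrically, as cultured mouse granule neurons are at days 8–10. There, even matched controls cannot expose the full effect, and recording should wait until days 14–18. Her established line expresses the channel steadily and has no such maturation to complete. Comparing G = ΔI/ΔV between sister dishes at three days is appropriate, and the protein loss supports her conclusion. She can place the order.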